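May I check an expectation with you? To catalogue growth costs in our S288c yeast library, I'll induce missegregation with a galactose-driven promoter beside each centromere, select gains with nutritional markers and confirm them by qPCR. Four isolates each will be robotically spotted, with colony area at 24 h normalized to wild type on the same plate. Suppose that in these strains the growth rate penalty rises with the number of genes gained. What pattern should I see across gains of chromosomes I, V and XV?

You should see normalized colony area fall in the order I, V, XV. The chromosome I gain should be close to wild type, V intermediate and XV clearly the smallest.

Going by rough gene counts, chromosome I has about 100 genes in 230 kb, V about 300 in 580 kb, and XV nearly 600 in 1,090 kb. If the penalty rises with genes gained, that fixes the order of growth rates, and slower growth gives less area at 24 h. I wouldn't expect the area deficits to follow an exact 1:3:6 ratio, though, because area isn't a linear readout of growth rate.

I do wonder for a moment about the background, since SSD1 strongly affects how well yeast tolerates extra chromosomes. But the familiar defective allele is in W303, while S288c has functional SSD1. Your three gains and their wild type all share that background, too. To reorder them, it would have to make a smaller chromosome costlier than a larger one, and you've already supposed that cost rises with gene number in these very strains. So it could affect how the size of your penalties compares with another lab's, but it leaves your ranking alone.

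With four isolates each, the chromosome I cost may be small enough to overlap with wild-type scatter, which would still fit. Your clearest contrast should be I against XV.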